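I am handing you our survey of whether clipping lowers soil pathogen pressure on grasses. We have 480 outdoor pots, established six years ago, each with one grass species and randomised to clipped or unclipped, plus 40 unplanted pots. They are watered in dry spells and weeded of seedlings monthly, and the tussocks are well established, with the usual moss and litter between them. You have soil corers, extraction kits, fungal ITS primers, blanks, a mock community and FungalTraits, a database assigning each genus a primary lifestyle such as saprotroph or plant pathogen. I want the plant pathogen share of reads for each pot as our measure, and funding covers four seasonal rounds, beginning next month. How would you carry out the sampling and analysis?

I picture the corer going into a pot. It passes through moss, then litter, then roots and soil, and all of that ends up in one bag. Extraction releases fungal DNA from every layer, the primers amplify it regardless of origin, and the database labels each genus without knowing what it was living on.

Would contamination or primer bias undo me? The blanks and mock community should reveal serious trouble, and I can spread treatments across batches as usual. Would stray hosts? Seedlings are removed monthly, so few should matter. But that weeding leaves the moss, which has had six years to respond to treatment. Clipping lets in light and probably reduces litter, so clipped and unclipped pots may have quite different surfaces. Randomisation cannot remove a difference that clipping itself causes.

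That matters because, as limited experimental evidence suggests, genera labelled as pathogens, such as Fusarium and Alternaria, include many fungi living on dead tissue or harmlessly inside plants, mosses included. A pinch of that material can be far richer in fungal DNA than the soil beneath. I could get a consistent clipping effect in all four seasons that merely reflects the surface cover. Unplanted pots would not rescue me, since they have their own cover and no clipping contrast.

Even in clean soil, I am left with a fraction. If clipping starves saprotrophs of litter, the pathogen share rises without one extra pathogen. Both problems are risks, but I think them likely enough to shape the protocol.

Would lifting off the surface be enough? Moss rhizoids reach into the soil, and six years of watering will have carried spores down. Moss is also a plant, so a fungus that attacks only moss can be correctly labelled a plant pathogen. Its DNA would count towards both the share and any estimate per gram while telling me nothing about grass. I have to find out which fungi make up the total.

I would core to a fixed soil depth at the tussock edge, using a fresh spot each season, and score moss cover in every pot. A known amount of foreign ITS standard added to weighed soil would deal with the shifting denominator.

I would model the requested share by clipping, grass species and season, with pot as a random effect. Then I would split the clipping difference by sequence variant, look up the recorded hosts of the leading contributors, and see whether they follow moss cover. I would refit without specialists on other hosts, and separately without the dominant variant, reporting the effect sizes side by side.

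I would conclude that clipping lowers pressure only if the decline persists among plausible grass pathogens, per gram as well. If it disappears with a moss parasite removed, I would report it as that fungus's response.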